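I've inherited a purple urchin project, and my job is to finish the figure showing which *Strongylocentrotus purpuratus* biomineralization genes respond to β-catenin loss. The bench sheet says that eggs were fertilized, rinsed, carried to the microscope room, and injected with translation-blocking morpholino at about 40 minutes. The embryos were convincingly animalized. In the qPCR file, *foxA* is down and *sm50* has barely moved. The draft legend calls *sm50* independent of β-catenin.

Those 40 minutes before injection are what bother me. Any β-catenin translated during the rinse and the walk would be untouched by the morpholino. In *Paracentrotus lividus*, half that time is enough for roughly control amounts of skeletogenic transcripts, although blocking before fertilization abolishes their expression.

Can the animalization reassure me? It cannot, because it occurs with either schedule. Low *foxA* only tells me that the reagent works, since endoderm needs hours of production.

So I need a fresh batch split three ways. I'll inject one portion before adding sperm, inject another at 40 minutes, and keep the third as controls. I'll measure *sm50*, *alx1*, *tbr* and *foxA* at late blastula and mesenchyme blastula. If *sm50* disappears only in the first portion, it depends on β-catenin and needs just a short period of synthesis.

I shouldn't borrow the *P. lividus* window as a fact about purple urchins, which we raise in colder water. Staggered blocks would tell me ours. Meanwhile, I'm changing the legend to say that the *sm50* result is inconclusive.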